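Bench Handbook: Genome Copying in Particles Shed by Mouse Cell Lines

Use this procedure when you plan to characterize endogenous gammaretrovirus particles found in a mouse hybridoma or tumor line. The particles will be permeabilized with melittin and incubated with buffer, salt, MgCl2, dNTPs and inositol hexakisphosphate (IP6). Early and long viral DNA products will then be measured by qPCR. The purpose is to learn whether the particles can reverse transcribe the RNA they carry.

Test for a ribonucleotide requirement before calling any preparation inactive. Moloney murine leukemia virus, at 3.3 mM MgCl2 and 46–80 µM of each dNTP, loses nearly all products of about 1.5 kb when millimolar ribonucleotides are absent. How far this extends to related viruses or other buffers remains to be determined.

1. Split one preparation into four equal portions, with replicates if material allows. Equal input makes the yields comparable.

2. Hold IP6 at 40 µM throughout. In Moloney particles, extra IP6 is a poor replacement for ribonucleotides, and in their presence it strongly suppresses synthesis above 160 µM despite preserving more cores.

3. Run the first portion without ribonucleotides. This shows what the basic buffer supports.

4. Give the second portion 6.7 mM ATP, the amount that fully supports Moloney cores. Match the stock's pH to the buffer so that acidity does not confuse this key comparison.

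5. Run the third portion with reduced MgCl2 and no ribonucleotides. ATP binds magnesium, so you need to know whether less magnesium is enough.

6. Omit dNTPs from the fourth portion. Any DNA it contains is background, including matching sequences from the mouse genome.

7. Incubate and extract all portions alike, then compare copy numbers. Watch the long product closely, since early DNA can appear even when synthesis stops short.

Why would ATP help when it is not a substrate for DNA synthesis? Nobody has pinned down the mechanism. All four ribonucleotides stabilize Moloney cores, yet only ATP and CTP give full activity alone at 6.7 mM, so an effect beyond stabilization is likely. GTP and UTP bind magnesium too, which makes magnesium binding doubtful as the entire explanation.

Leave ATP out if the basic buffer gives an equally high yield, far above background. Adjust magnesium if reducing it works as well as adding ATP. When only ATP improves the yield, write 6.7 mM ATP into the protocol for that cell line.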